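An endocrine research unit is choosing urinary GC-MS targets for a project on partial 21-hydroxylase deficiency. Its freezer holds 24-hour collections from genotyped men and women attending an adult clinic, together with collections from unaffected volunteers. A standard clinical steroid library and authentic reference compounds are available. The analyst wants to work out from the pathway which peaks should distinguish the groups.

Urinary markers form when substrate builds up behind an enzyme block and is metabolized before excretion. The right target therefore follows from which precursor accumulates and how the body processes it.

In adult mice, the adrenals lack CYP17A1, and the resulting progesterone excess undergoes extensive hydroxylation. Human predictions then miss the marker for both sexes, a tetrahydroprogesterone with three further hydroxyls, tentatively at 6, 11 and 16. Tetrahydrocorticosterone helps only in female mice, being undetectable even in wildtype males.

These collections come from people, whose adrenals express CYP17A1, so the usual clinical reasoning holds. Reduced 21-hydroxylation causes 17-hydroxyprogesterone to accumulate. Its reduction yields 17-hydroxypregnanolone and pregnanetriol. Some also undergoes 11-hydroxylation to 21-deoxycortisol, which is excreted as pregnanetriolone.

The analyst should therefore measure those three established metabolites. The procedure is to extract the steroids, hydrolyze their conjugates, prepare methyloxime-trimethylsilyl derivatives and quantify against the reference compounds. Daily excretion and ratios to cortisol metabolites can then be compared with controls matched for age and sex. The standard panel suits this project as it stands.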